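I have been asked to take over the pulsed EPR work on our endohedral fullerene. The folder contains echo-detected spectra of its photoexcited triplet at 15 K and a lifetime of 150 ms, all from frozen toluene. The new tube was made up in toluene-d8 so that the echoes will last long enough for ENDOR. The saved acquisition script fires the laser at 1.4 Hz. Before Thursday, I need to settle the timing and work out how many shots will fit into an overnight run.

A measured triplet decay rate is a sum, 1/τ = k_intrinsic + k_matrix, so the 150 ms describes the molecule and its old glass together. My total is only about 7 s⁻¹. If deuterating the toluene removes 1 or 2 s⁻¹, I will notice. The cage has no hydrogens, but that leaves it with few efficient decay routes of its own, so the solvent can compete, perhaps through its C–H vibrations.

I should therefore allow for a triplet that lives about a third longer. Multiplying by 1.3 to 1.4 gives 195 to 210 ms, and I will plan on the upper figure.

Next comes the laser. If a fraction r may survive until the following flash, I need f ≤ 1/[τ ln(1/r)]. With r = 0.01 and τ = 0.21 s, that is about 1 Hz. The saved setting would leave over 3%, and those leftover triplets would have lost their initial polarization. I will budget 3,600 shots per hour for now.

That multiplier has very little evidence behind it, so the essential job is to measure this tube. I will run at 0.5 Hz and record echo intensity against delay after the flash out to 1.5 s, comfortably beyond five expected lifetimes. The early loss of spin polarization gets its own fit component. The slow decay of the thermalized, absorptive signal gives τ, as long as spin–lattice relaxation is much faster.

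Then I will recalculate f, collect a trace, and repeat at half that rate. If either the signal per shot or the fitted lifetime moves, I must slow down further.

I will log the result with “toluene-d8, 15 K” beside it, and match that matrix for any phosphorescence check. Oxygen or glass quality could also shift the lifetime, so before crediting the isotope I would need identically prepared tubes and their rate difference, Δk = 1/τ_H − 1/τ_D.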